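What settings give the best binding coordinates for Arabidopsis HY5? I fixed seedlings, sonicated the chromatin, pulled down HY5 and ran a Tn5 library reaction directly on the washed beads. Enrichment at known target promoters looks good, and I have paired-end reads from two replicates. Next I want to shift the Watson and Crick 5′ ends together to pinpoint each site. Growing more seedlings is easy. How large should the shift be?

There may be no useful shift for these libraries. Shifting assumes that Watson starts sit left of the protein and Crick starts sit right. Tagmenting on beads can leave both on either side, with longer inserts spreading the signal over hundreds of bases. Good enrichment does not rule this out.

This behavior is documented for few factors, so check yours. Around strong, isolated G-box motifs, subtract background and compute (Watson starts on the left + Crick starts on the right)/(all starts). A score near 1 is clean, and 0.5 is fully mixed. Inspect both 200 bp and 2 kb windows.

Since seedlings are available, make ligation libraries for your final coordinates. Sonicate to short fragments, immunoprecipitate, elute, reverse crosslinks and purify. Then end-repair, A-tail, add adapters with T4 DNA ligase and index by PCR, keeping short inserts during cleanup. Measure the distance d between the strand lobes, shift each inward by d/2, smooth, and take the summit.

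Meanwhile, if your existing strands are mixed, use fragment-coverage summits and measure their error against isolated motifs.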